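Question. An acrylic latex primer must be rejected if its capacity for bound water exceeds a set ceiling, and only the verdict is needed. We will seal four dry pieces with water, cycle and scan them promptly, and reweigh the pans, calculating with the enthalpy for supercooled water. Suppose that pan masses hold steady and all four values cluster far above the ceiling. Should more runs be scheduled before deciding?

Model answer. Leaked water would be miscounted as bound, but the steady masses exclude that.

A subtler matter is that a slow process is being scored early, which understates what it can eventually reach. Dried latex films wetted in the pan give roughly 15–50% less bound water than films immersed for a week, probably because the water has had little time to penetrate. That may well be happening here.

To produce a wrong verdict, however, the shortfall would have to carry a failing primer below the ceiling. These values are already far above it, and fuller wetting would raise them further. Nobody needs the exact capacity, and the scatter is small compared with the margin. No further runs or soaking are required, and the primer should be rejected on these four pans.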